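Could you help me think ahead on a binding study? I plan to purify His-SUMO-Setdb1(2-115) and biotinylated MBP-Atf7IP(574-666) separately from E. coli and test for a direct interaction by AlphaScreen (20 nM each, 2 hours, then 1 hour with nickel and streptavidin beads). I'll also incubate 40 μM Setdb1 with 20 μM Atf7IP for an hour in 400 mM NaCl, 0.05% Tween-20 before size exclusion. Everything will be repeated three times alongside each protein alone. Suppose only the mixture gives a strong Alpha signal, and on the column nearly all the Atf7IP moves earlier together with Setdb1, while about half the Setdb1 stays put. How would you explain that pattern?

Let's follow the proteins from the start. We purify them separately from E. coli, so no mammalian partner comes along to bridge them. We do carry the tags forward, and they are about as large as the fragments or larger, so could they be doing the binding? SUMO and MBP have no recognised affinity for each other, and a tag contact would have to give a strong signal at 20 nM and survive a column in 400 mM salt. That is unlikely, though tag-only or cleaved proteins would confirm it.

Next we mix 40 μM Setdb1 with 20 μM Atf7IP. Nearly all the Atf7IP moves earlier, so little is inactive or lost from the complex as the column dilutes it. About half the Setdb1 moves with it, which is roughly 20 μM bound to 20 μM, leaving 20 μM without a partner.

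Could that leftover Setdb1 instead be misfolded, or shed during the run? Substantial dissociation would also release Atf7IP and smear the peaks, which isn't the pattern described. Misfolding would have to leave just the amount that the mixing ratio already predicts, so we have no need to invoke it.

We would read this as a direct, stable interaction between the fragments at roughly a 1:1 molar ratio, with the unshifted Setdb1 simply being the twofold excess. The ratio is only as good as our concentration measurements, and it doesn't distinguish 1:1 from 2:2. If we need the absolute copy number, SEC-MALS on the complex peak would provide it.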